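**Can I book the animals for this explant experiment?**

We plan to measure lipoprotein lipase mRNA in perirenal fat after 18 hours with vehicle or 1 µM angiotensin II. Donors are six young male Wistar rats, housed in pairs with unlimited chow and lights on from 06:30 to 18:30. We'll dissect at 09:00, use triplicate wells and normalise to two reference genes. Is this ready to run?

**Best answer**

Your controls all begin after the tissue has already been conditioned by its donor. Cells bring their earlier physiology into an assay, and it can decide whether they respond. For example, cells raised in high glucose can show almost no peroxide-induced crosslinking of the protein p53, even when moved to plain buffer for the exposure.

Your conditioning comes from the light and feeding cycle. This fat shows no detectable suppression when collected at lights-on. Your slot, two and a half hours later, is untested and close enough to risk a false negative.

Unlimited chow is not sufficient. Angiotensin II lowers the transcript in fat collected six or twelve hours after lights-on, probably because the relay protein phospholipase C β4 is then plentiful. Book 12:30, keep food in the cages until euthanasia, and take additional rats just afterwards. As the timing evidence is limited, pilot 06:30 against 12:30, pairing vehicle and hormone within each rat.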